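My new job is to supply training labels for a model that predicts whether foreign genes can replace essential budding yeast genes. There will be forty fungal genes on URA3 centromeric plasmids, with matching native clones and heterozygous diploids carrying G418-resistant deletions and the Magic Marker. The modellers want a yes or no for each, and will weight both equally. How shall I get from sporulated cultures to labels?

A no has to be as trustworthy as a yes here, yet the quickest readout is a selection on a whole population. Such tests tend to be lopsided: abundant growth is obvious, while slight growth may be indistinguishable from whatever leaks through. If I simply used the Magic Marker, working genes could be labelled no, and the model would learn the assay's detection limit as though it were biology.

Those plates can miss something like a third of genuine complementation. Background colonies probably conceal partial rescue, though even yeast's own genes can be missed. The estimate is loose and experience varies between labs, so I'll keep separate plating and dissection columns to check it here.

I'll plate first, accepting clear excesses once plasmid dependence is confirmed. Everything else, perhaps twenty genes or more, goes to tetrad dissection with empty vector and the native clone. Each needs a week on nonselective medium and at least twenty tetrads, continuing to about fifteen plasmid-bearing wild-type spores.

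Recurring extra survivors, however small, earn a yes if they are G418-resistant, Ura-positive and 5-FOA-sensitive. If either control misbehaves, the label stays blank. I'll enter no only after a full dissection yields no rescued spores.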